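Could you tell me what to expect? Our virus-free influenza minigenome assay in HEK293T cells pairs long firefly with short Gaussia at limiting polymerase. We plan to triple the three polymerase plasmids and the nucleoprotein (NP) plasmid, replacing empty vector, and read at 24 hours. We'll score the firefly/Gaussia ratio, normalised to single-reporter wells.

DNA overload is the obvious concern, but replacing empty vector keeps your total constant.

Your score does rest on reference wells that also receive the treatment. Such a score misleads when the treatment depresses the reference, so that a loss reads as a gain. In this assay, that happens when polymerase rises without NP: raw expression can drop, especially firefly, while the normalised ratio improves, probably because long templates run short of NP.

You, however, are tripling NP too, so its proportion to polymerase is preserved. That is the condition in which the weaker reporter recovers. Expect more raw firefly in the mixed wells, little change in Gaussia and a higher normalised ratio, with sizes that depend on your doses. Run it as planned.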